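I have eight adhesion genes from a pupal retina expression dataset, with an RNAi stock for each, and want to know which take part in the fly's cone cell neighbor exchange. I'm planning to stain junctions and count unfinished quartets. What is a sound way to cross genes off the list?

Most people would deplete all four cone cells and discard whatever looks normal. That would lose Hibris, whose knockdown does little across the quartet but disrupts exchange when limited to the cells losing contact.

Give your apparent negatives a second round with marked RNAi clones. Tally clusters separately by whether one or both separating cells, joining cells or surrounding pigment cells are affected, since pooling dilutes defects. After nearby wild-type clusters finish, compare each mixed class with clusters depleted in all six cells. Retain any gene for which a mixed class fails more often.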